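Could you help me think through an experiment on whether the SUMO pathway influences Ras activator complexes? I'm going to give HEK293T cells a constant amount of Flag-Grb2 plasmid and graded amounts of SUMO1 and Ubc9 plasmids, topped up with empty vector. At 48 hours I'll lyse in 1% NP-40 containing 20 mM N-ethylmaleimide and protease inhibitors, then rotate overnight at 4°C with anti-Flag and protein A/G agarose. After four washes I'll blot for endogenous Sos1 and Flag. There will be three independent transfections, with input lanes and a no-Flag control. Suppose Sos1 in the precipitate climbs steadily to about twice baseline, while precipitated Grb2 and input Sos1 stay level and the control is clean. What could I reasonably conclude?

The natural reading is that raising SUMO1 and Ubc9 increases the association of Grb2 with Sos1. Level Grb2 recovery and Sos1 input rule out simply having more of either protein, the clean control excludes appreciable bead binding, and a graded response across three transfections makes a twofold rise credible.

SUMO attachment will increase on many proteins, so the relevant target could be Sos1 or another partner instead of Grb2. That would matter if you were claiming that modification of Grb2 itself strengthens binding. Your question, though, is whether the SUMO pathway influences the complex, and an effect through modified Sos1 would answer it just as positively. The design needs no extra control to support that claim.

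The reading therefore stands. You can conclude that SUMO1 and Ubc9 co-expression promotes Grb2–Sos1 association in HEK293T cells in a dose-dependent manner, roughly doubling the endogenous Sos1 recovered per unit of Flag-Grb2. Identifying the modified protein and measuring any effect on Ras activation are questions for later experiments.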